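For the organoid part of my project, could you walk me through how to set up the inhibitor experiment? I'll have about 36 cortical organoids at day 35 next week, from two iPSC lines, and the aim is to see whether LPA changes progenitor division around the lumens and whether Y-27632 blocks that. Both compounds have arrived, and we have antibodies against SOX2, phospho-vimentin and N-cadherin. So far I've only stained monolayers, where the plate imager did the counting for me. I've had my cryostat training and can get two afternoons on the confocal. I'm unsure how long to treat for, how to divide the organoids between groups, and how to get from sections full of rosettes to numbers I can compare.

Use four groups: vehicle, LPA, Y-27632 and both. With 18 organoids per line, allocate four size-matched organoids to each group, leaving two for staining practice. I'd start with 10 µM Y-27632 for an hour, then add 10 µM LPA for six hours with the inhibitor still present. Carry LPA in 0.1% fatty-acid-free BSA, matching vehicles throughout. Choose 24 hours instead if progenitor numbers matter more than immediate effects on mitosis.

Fix in 4% PFA for an hour, sink in 30% sucrose and cut 14 µm sections, embedding each group's organoids together to save cutting. Stain sections about 100 µm apart with all three antibodies, host species permitting, plus DAPI.

Image about five rosettes per organoid, chosen by a fixed rule, such as a closed N-cadherin lumen surrounded by radial SOX2 cells, away from the necrotic core. Choose without viewing phospho-vimentin, and spread every group across both afternoons.

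In Fiji, with filenames blinded, trace each lumen and count the phospho-vimentin cell bodies touching it. Divide total cells by total perimeter to get one value per organoid, expressed per 100 µm. Record perimeter separately, because both drugs can alter lumen size, and the same cells spread along a longer surface give fewer mitoses per 100 µm. That may not happen in your organoids, so check whether SOX2 nuclei per 100 µm differ between groups, and if so, also compare mitoses per SOX2 cell. Plot each line separately and test the interaction between LPA and inhibitor by ANOVA, including line as a block. Confirm any effect in another differentiation.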